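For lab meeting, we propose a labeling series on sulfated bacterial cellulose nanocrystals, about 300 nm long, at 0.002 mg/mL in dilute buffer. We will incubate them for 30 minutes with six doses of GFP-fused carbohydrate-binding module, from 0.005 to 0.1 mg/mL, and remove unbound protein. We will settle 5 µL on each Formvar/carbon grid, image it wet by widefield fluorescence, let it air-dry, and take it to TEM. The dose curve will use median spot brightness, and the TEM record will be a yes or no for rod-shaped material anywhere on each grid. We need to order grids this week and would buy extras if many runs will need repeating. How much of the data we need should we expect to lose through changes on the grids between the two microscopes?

Your grids probably will change as they dry. The retreating meniscus can move and bundle rods, buffer can leave deposits, and GFP can lose fluorescence. What matters is whether any of that reaches the two things you record.

The dose curve comes from images taken while the grids are wet, so later changes cannot alter it. Rearrangement would be costly if you needed to match each fluorescent spot to a particular rod, but your TEM question is only whether rods occur anywhere. Moved or bundled rods still count.

Could too little material remain? Each drop contains 0.005 mL × 0.002 mg/mL = 10 ng before any cleanup losses. Assuming a rod measures 300 × 20 × 10 nm, its volume is 6 × 10⁻¹⁷ cm³, which at 1.6 g/cm³ weighs about 10⁻¹⁶ g. That gives roughly 10⁻⁸ g ÷ 10⁻¹⁶ g = 100 million rods. Even a small retained fraction would be ample, and evaporation does not remove cellulose or destroy its shape.

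Could residue hide or imitate them? Dilute buffer and removal of unbound protein make a grid-wide crust unlikely, and scattered salt crystals should look different from a population of slender 300 nm rods. Cellulose has modest TEM contrast, but you need no fine detail, and bundling tends to make it easier to see. Wet handling might tear some Formvar squares, but you need only a few intact ones. Losing a result would take something like destroying a whole grid, which is an ordinary handling accident.

You should expect to lose none of the brightness data and few, if any, of the TEM calls between microscopes. The first follows from your order of measurement, and I am fairly confident of the second. Order for the planned series with your usual handling spares, without extras for repeat runs.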